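Poor export from Legionella lacking the adaptor IcmS is easily misread as proof that a protein needs that adaptor. In stationary phase, these mutants also degrade a central secretion component, so even adaptor-independent cargo suffers. Disabling an accessory function can undermine the machine that it serves.

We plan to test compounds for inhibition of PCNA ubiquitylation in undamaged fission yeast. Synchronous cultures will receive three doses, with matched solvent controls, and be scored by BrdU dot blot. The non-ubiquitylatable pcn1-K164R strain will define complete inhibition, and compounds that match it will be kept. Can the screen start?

Here the accessory is ubiquitin and the machine is PCNA, which K164R probably impairs. Its slow bulk replication and reduced bound Polε are not reproduced by deleting the ligase Rad18. This benchmark could therefore reject true inhibitors and favour general replication inhibitors. Earlier harvesting solves the Legionella problem, but no such window is known here, so change the reference and the readout.

1. Because labs report mixed results, first compare wild type, rad18Δ, K164R and the double mutant. Treat K164R-only defects as allele effects.
2. Use rad18Δ as the reference for inhibition.
3. Score PCNA ubiquitylation directly, in denaturing extracts.
4. Examine hits for the subtle rad18Δ pattern: less loaded PCNA, more single-stranded gaps, and delayed late regions at matched overall replication.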